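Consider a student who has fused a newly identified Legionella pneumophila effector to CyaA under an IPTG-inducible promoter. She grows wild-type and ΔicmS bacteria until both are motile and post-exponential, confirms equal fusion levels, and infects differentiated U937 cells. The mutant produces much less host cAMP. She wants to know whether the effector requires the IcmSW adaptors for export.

Her comparison cannot settle this. As ΔicmS cells enter stationary phase, they degrade the coupling protein DotL, so even adaptor-independent effectors are exported poorly. Matching growth phase does not help, because the wild type keeps its DotL.

Dot/Icm already works during exponential growth. She should therefore add IPTG in early exponential phase, induce for about 2.5 hours, and harvest both strains in late exponential phase, while an immunoblot still shows equal DotL. An independent effector such as RalF should then be exported equally by both. If it lags in the mutant despite equal expression, she should harvest earlier.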